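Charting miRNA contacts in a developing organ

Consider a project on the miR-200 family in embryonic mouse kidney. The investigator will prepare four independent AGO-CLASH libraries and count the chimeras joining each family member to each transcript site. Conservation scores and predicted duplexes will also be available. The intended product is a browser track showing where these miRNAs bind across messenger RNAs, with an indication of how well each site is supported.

The value of a chimera count depends on the claim it is asked to support. When the claim is that a site triggers miRNA degradation, caution is needed. Counts from embryonic mouse tissue discriminate poorly among conserved, well-paired candidates tested in fibroblasts, although laboratories have reached differing results. Investigators seeking triggers should therefore retain scarce candidates and examine how known triggers rank in their own data.

The kidney track claims only that binding occurs. A chimera records a miRNA and a target fragment captured together, and repeated recovery in independent preparations is good evidence for that interaction. Requiring extensive 3′ complementarity would damage the map by removing many authentic seed-paired sites.

The standard analysis thus applies. Remove amplification duplicates, merge overlapping fragments into sites, and scale counts to library size. Bear in mind that highly expressed transcripts tend to contribute more reads. Include the sites that recur across preparations, and display each with its normalized count and the number of libraries supporting it.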